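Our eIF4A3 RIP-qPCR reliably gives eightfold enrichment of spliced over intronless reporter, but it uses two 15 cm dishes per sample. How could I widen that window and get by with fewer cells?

I'd work on lowering the intronless signal first, since background usually sets the window, and then scale down. One 10 cm dish per sample is a realistic target.

1. Remove reporter DNA, which can inflate the intronless signal. Treat the RNA with DNase and check that no-RT controls trail by at least five cycles.
2. If transfecting, use three to five times less reporter, topped up with empty vector. Coexpressing distinguishable reporters gives you an internal control and halves the samples.
3. Lyse in about 0.5 ml, sonicate briefly and clear well. Scale down to 2 to 3 µg antibody on 20 µl magnetic beads, binding for two hours.
4. Compare 150, 300 and 500 mM NaCl washes, since assembled junction complexes tolerate salt better than loosely bound eIF4A3. Also try 1% Empigen BB during binding and washes, which strips loose associations while the clamped complex holds without crosslinking. Change tubes at the last wash.
5. Precipitate with glycogen, resuspend in 10 µl and reverse transcribe most of it, keeping some for no-RT.

Try these conditions on one split lysate with an IgG control, following percent input for each reporter. If intronless matches IgG, bead background is limiting, so preclear and block. If it's well above IgG, favour higher salt or Empigen. Empigen's benefit is less certain in cell lysates than in splicing reactions, so check that your antibody tolerates it and spliced recovery holds up.

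Should the ratio stall, try mild RNase digestion with a short amplicon spanning the site 24 nucleotides upstream of the junction, though this costs yield.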